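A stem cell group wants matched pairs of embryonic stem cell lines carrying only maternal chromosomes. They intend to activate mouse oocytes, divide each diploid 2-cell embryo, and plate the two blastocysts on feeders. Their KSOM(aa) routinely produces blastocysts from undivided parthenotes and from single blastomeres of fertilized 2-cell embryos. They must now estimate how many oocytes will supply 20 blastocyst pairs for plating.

**1. Can their routine rates supply the estimate?**

No. Parthenogenesis and splitting may each be tolerated in KSOM(aa) while the combination largely fails. Either rate could grossly overstate the supply of twins, even when the cells look healthy after separation.

**2. What should they do before committing animals?**

They should begin with a commercial single-step human IVF medium, such as SAGE 1-Step, and compare it with another, such as Global. Each should receive about 25 split parthenotes from the same activations, with intact parthenotes alongside. Only the divided parthenotes can validate a medium. Keeping a KSOM(aa) group would test the warning locally, which is useful because it rests on one strain in homemade medium at atmospheric oxygen.

**3. How is the requirement then calculated?**

They need 20/(a × s × q × r) oocytes. The factors are the fractions forming diploid 2-cell embryos (a), surviving division as pairs (s), yielding two blastocysts (q), and reaching plating together (r). They should enter the pilot's lower confidence limit for q.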